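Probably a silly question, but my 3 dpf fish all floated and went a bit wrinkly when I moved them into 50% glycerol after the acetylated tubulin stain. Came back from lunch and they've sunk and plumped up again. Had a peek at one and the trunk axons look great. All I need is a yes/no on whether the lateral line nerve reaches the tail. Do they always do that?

Yes, that's normal, especially when they go straight into 50% glycerol. They float because the solution is denser than they are, and wrinkle because water leaves faster than glycerol gets in. Once they've sunk and plumped up, they've equilibrated and are ready to score.

Lay them on their sides, with tape or dabs of grease supporting the coverslip, and follow the nerve from behind the ear along the horizontal myoseptum. By 3 dpf it should reach the tail tip. It dips ventrally near the end, so focus through that stretch before calling one short. For less wrinkling next time, give them 15 minutes in 25% glycerol first.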